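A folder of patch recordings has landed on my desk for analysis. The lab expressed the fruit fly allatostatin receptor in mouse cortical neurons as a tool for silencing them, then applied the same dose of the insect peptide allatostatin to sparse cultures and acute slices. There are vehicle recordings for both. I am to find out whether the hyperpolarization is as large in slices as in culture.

Could the slices be saturated before dosing? That happens when tissue supplies the modulator itself, and I would then suppress production and retest. But this receptor responds to an insect peptide that mice don't make, so there is no supply to suppress. The standard analysis will do. I'll take the voltage between spikes at matched times, calculate after minus before, subtract the corresponding vehicle mean, and compare slices with cultures. If slices respond less, I'll report that and look at peptide penetration, receptor expression and synaptic input.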